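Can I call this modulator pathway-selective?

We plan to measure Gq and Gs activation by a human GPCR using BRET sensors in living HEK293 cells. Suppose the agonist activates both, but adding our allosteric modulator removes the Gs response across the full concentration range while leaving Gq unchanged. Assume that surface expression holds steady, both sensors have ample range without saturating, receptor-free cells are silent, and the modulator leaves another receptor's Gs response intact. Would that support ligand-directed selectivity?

Yes. With those controls, losing one response while retaining the other is good evidence of selectivity in your cells.

The time to hold back is when that pattern comes from a purified receptor in detergent. Truncated human mGlu5 in LMNG/CHS, for example, turns on Gs with VU0424465, yet stops doing so when glutamate is also present, even as Gq keeps working. In lipid bicelles, those two ligands together turn on Gs. A response missing in detergent thus calls for a repeat in lipid, beginning with 12% DMPC:CHAPSO bicelles at 2.8:1.

Your measurements will be made in living cells. The receptor signals from a cell membrane and never meets detergent, so there is no detergent effect for a bicelle experiment to uncover. Your controls also address the ordinary alternatives, including receptor loss from the surface and interference with the Gs sensor.

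Go ahead and fit the concentration-response curves with and without modulator. If they look as you describe, report that the modulator shifts this receptor's signaling toward Gq over Gs in HEK293 cells.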